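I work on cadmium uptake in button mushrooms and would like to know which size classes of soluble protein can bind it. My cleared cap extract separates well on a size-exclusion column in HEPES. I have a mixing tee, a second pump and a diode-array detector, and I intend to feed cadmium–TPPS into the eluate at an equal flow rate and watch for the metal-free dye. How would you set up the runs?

Put SDS in the dye stream, and make sure enough remains after the tee. Eluting proteins can bind freed TPPS and displace its 414 nm band toward 432 nm, where the cadmium complex absorbs. In buffer alone, a binder could therefore pass the detector without leaving a peak.

1. Aim for 2 µM TPPS, 6 µM cadmium sulfate and 0.1% SDS in 50 mM HEPES–NaOH, pH 8.0, at the detector. Equal flows halve the additives, so start with 4 µM dye, 12 µM cadmium and 0.2% SDS in the reservoir. Let the 432 nm band appear before the SDS goes in.
2. Tune the detergent in cuvettes. Record TPPS without cadmium, alone and with extract, then repeat both with SDS, beginning at 0.1%. Keep the smallest final concentration that holds the band at 414 nm with as much protein as your largest peak delivers. Experience with this recipe is slim, and mushrooms may need a different amount.
3. Leave detergent out of the column buffer so that proteins separate in their native state.
4. With both pumps running, check the mixed pH, the stability of the complex and the recovery of free dye.
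5. Check that 0.1 mg/mL lysozyme releases no dye, and that EDTA mixed with extract and reagent in a cuvette gives the 414 nm band. EDTA on its own tells you nothing about masking.
6. Inject a buffer blank and then the extract, recording protein at 225 nm and released dye at 414 nm. Look for an accompanying dip at 432 nm.
7. Repeat the separation without reagent to collect clean fractions.

Treat the trace as a qualitative guide. Slow, weak or SDS-sensitive proteins may stay silent, as may scarce ones whose sites fill with excess cadmium. Follow up peaks, and any quiet region you care about, by calorimetry on the clean fractions.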